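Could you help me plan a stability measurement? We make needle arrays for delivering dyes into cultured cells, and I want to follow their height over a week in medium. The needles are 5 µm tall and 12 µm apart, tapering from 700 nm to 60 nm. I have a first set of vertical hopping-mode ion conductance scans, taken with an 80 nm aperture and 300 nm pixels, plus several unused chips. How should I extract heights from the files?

Each pixel in those files is the position at which a descending pipette's current dropped to the setpoint. A surface facing the aperture produces that drop readily, but a wall running alongside the pipette hardly restricts the current. The pipette can therefore pass a needle and stop near the substrate. You might expect widened peaks of the correct height, yet the whole height can be missing, and a flat map would not demonstrate degradation.

First, estimate the wall angle from vertical as arctan[(base width − tip width)/(2H)], with H the height. Yours is about 3.7°. Your tips are also narrower than the aperture and far smaller than a pixel, so expect nearly flat traces. Smaller pixels would sample more tips without making the walls easier to sense.

Second, collect new scans with both the pipette and its hopping direction tilted toward the walls' normal. This is the change that matters most. Start at θ = 33° above the chip, which may also leave room for a water-immersion objective.

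Third, make the hops longer than H/sin θ, about 9.2 µm. Each needle will cast a shadow of H/tan θ, about 7.7 µm, so turn the chip to reach the far faces.

Fourth, convert the data, in which needles will initially look like steps. Correct the slope and rotate into substrate coordinates. Height is w sin θ + u cos θ, where w points back along the pipette and u is perpendicular to it and upward.

Fifth, compare spacing and shape with electron micrographs, and measure noise on a calibration grid at the same tilt. Allow for it to roughly double.

Before starting the week, try your aperture, setpoint and pixel size on an unused chip, then inspect it for damage. The evidence for disappearing needles is thin, with no established cutoff angle, and sideways contact has not been excluded.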